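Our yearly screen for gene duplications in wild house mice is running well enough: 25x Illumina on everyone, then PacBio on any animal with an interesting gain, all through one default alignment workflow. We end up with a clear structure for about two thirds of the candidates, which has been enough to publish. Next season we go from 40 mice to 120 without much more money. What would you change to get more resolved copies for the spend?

I'd choose PacBio animals by which duplication alleles they carry, and assemble their reads. Default alignment tends to pile similar copies onto one reference locus, so some of your missing third may be recoverable from data you already own.

1. Revisit the failures first. Assuming you have HiFi reads, run hifiasm and inspect each locus in the assembly graph. Collapsed copies call for separating reads by copy-specific variants, thin coverage calls for a top-up, and identical repeats longer than your reads call for longer molecules. Default long-read alignment can also miss retrocopies, because intronless reads fit the parent gene poorly. Where the Illumina gain is confined to exons, run a separate pass with a splice-aware aligner such as GMAP, including clipped and unmapped PacBio reads, and look for reads joining exons directly.

2. Cut Illumina to about 8 to 10x. At 8x, 120 mice take about the same sequence as 40 at 25x, although you pay for more libraries. Downsample this year's data to see what you'd lose. Gains above roughly 10 kb should mostly survive, while small events and exact high copy numbers will suffer.

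3. Genotype the cohort together before ordering long reads. Group carriers by breakpoints, copy number and flanking haplotype, then pick the fewest mice covering the most unresolved alleles. Favour homozygotes, and check published mouse strain assemblies for structures already solved.

4. Settle simple events cheaply. Split reads, pair orientation and junction PCR often establish a tandem duplication, while spliced exon junctions flag retrocopies. Use droplet digital PCR where the exact count matters.

5. Match the long reads to the locus. Use 20 to 30x HiFi for mice carrying several candidates. For a few loci per mouse, price Nanopore adaptive sampling with 50 to 100 kb flanks. Save ultralong Nanopore for important, nearly identical arrays, and set aside megabase arrays unless they are central to the paper.

Call a locus resolved when the assembled copy number agrees with Illumina depth and reads support every junction. Also snap-freeze spleen or kidney from every mouse, since you won't know the best carriers until the season ends, and short DNA would limit every long-read option.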